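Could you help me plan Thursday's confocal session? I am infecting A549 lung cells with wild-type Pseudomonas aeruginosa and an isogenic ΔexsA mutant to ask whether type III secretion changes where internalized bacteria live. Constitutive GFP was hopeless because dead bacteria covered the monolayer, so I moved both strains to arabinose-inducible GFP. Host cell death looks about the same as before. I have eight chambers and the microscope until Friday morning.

Change the wild type's label before running the comparison, even if that means rebooking. With the inducible plasmid, arabinose can lower secretion and cytoplasmic spread, making wild type resemble your vacuole-bound mutant. Unchanged host death does not rule this out.

Give wild type a type III secretion promoter fused to GFP instead. Keep induction for ΔexsA, where that reporter would be silent.

Use your first session to compare wild-type spread under the two labels, because the effect is documented for just one background and construct. Also grow wild type with and without the inducible plasmid, each with and without arabinose. Trigger secretion with 2 mM EGTA and run precipitated supernatants on a gel, normalized to culture density. Share the inducible label only if secretion and spread both hold up.

For the comparison, infect at a multiplicity of 10, introduce amikacin (200 µg/mL) and propidium iodide at 3 hours, and induce mutant chambers with 1% L-arabinose at 3.5 hours. Score living invaded cells hourly over hours 4 to 20. Report wild-type results as covering reporter-positive bacteria, since some vacuolar ones stay dark.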